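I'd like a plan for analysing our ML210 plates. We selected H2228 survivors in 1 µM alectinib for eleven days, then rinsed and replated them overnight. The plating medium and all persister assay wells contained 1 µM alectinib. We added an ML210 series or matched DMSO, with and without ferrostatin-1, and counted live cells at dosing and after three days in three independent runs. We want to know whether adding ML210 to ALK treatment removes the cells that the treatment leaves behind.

Use the alectinib plus DMSO wells as your reference and analyse this as an ordinary add-on experiment. Lingering inhibition causes trouble when washed cells are assumed to have an active target, so that a combination gets mistaken for a single agent. Here alectinib was supplied throughout, and the combination is exactly what you are asking about. You do not need a washout time course.

Within each run, divide the live count at each ML210 dose by the mean reference count. Fit the three curves separately, then summarise potency and maximum effect with their variation between runs.

Next, calculate (final count − starting count)/starting count. A negative value that falls below the reference value shows that ML210 causes additional net cell loss.

Normalise the ferrostatin-1 series to its own control containing alectinib, ferrostatin-1 and DMSO. Rescue would support ferroptosis as the route of death.

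If the counts fall as the dose rises, report that ML210 depletes persisters during continued alectinib treatment.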